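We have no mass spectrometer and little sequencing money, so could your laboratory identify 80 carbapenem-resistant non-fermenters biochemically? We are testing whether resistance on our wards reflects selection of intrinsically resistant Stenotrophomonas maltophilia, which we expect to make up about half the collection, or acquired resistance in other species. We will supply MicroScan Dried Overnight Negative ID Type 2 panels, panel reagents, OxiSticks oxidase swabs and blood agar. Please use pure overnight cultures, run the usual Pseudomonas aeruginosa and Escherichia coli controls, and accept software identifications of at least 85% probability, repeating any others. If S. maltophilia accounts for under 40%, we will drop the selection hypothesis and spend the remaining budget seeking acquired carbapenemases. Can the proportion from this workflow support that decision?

The decision turns on a small margin. If half the collection is S. maltophilia, the workflow should find about 40 isolates, and missing nine would take it below the cutoff of 32. The question is whether a low count could arise even when the species is that common.

Pure overnight cultures address mixed or aged inocula, and the control strains should reveal failed reagents. Sampling error is about 5.6 percentage points for independent isolates, so chance alone would seldom turn a true 50% into less than 40%.

A systematic error is harder to exclude. The oxidase result is read separately and supplied to the software as part of the identification. S. maltophilia is conventionally described as oxidase-negative, but some isolates test positive, and the reaction can depend on reagent, medium and reading time. A positive swab from blood agar could therefore steer a true S. maltophilia towards another non-fermenter or leave it unidentified. How often that would happen with your isolates is unknown, but a single ward clone with this trait could account for nine misses.

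The proposed safeguards would not reliably catch this. P. aeruginosa and E. coli would give their expected reactions regardless. The 85% threshold measures relative fit among database entries, so a wrong name can pass, and repeating a doubtful test would probably reproduce the same reaction. The other wells might rescue the identification, but nothing here establishes that they will. A result of 35% could thus mean either that S. maltophilia is less common than expected or that some was given other names, sending your remaining budget after acquired enzymes in intrinsically resistant organisms.

The biochemical proportion alone therefore cannot justify dropping the hypothesis. Run the panels, but if the count falls below 32, test every isolate assigned another name or left unresolved with a validated S. maltophilia-specific PCR, which needs no sequencing. Apply the 40% rule to the corrected count.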